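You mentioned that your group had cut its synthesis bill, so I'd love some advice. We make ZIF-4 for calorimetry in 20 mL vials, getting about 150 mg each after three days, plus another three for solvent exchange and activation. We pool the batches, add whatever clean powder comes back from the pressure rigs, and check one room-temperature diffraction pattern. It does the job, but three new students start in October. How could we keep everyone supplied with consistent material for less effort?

I'm an AI, so I have no group or synthesis bill, but I'd make one large, well-characterized lot before October and stop adding recovered powder to it, however clean. If your rigs use nitrogen, hours at high pressure can lastingly raise ZIF-4's transition by tens of kelvin, probably through retained gas, and leave much of the powder inactive. Part can become dense ZIF-zni, which reactivation is unlikely to reverse. One room-temperature pattern of the pool can easily miss these changes.

1. Estimate six months' demand and add half again for beginners' losses.
2. Scale your existing recipe to 100 mL, then to about 400 mL, keeping concentrations and temperature unchanged. If the yield holds, each large bottle replaces at least twenty vials and gives about 3 g. Use vessels rated for the conditions, with headspace, in an oven suitable for solvents.
3. Check each bottle by diffraction and microscopy before pooling, because slower warming can change crystal size or favor other zinc imidazolate polymorphs. Aim for crystals below about 10 μm, since much larger ones may not transform. If the large bottles misbehave, run several at 100 mL in parallel.
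4. Exchange and activate the accepted material together. Keep your solvent-to-solid ratio, dry in a shallow bed, and confirm solvent removal by TGA. It still takes about six days, but with far less handling.
5. Blend gently without grinding, then record a reference pattern, a micrograph and DSC on three separate portions. Their spread in onset and enthalpy gives you a basis for accepting future lots. The ambient-pressure transition is near 140 K on cooling, so if your DSC can't reach it, use a standard isobar with fresh powder and a fixed time under pressure.
6. Divide the lot into labeled, single-experiment vials under dry nitrogen. Keep a reference portion, and start the next lot when a third remains so you can compare them directly.

Recovered powder is ideal for teaching the students to load cells, so give it its own jar. It's also worth running your current pool against a fresh batch in the calorimeter now, to see whether recycling has affected your existing data. Look for less heat per gram and a weak extra peak well above the usual one.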